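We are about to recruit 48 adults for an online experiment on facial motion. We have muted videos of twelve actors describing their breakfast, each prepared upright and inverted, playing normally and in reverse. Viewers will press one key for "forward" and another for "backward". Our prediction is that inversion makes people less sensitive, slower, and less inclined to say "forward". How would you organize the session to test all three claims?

Most people would first put all four conditions into one random list. That alone could deliver two of your predictions. Viewers may associate upright with "forward", shifting the criterion by a few tenths of a standard deviation, and switching may slow inverted responses by several percent.

Instead, give 24 people all the upright trials first and the other 24 all the inverted trials first, with a break at the changeover. Randomize direction in equal numbers within each half. Use identical footage in both, log blinks because they make direction easier to see, and enable the keys only when the video stops.

Convert each viewer's "forward" rates on normal and reversed videos to normal quantiles, zH and zF. For each orientation, sensitivity is zH − zF and criterion is −(zH + zF)/2. Analyze these and log latencies with block order included, and compare each criterion with zero.

Expect the upright sensitivity advantage to stay, while the other differences may fade. The evidence for this is limited. A direct check would randomize viewers to mixed or blocked sessions of equal length and test the design-by-orientation interaction.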